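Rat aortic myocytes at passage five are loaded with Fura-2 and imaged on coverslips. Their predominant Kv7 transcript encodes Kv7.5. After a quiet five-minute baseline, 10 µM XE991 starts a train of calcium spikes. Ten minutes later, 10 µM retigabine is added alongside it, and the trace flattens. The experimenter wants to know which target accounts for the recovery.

A quick verdict of "off-target" would wrongly treat the remaining Kv7 current as zero. Relative to baseline, final current roughly equals the fraction escaping XE991 multiplied by retigabine's fold boost. For Kv7.5-containing channels, about half escapes, so a boost above twofold gives a product above one. For Kv7.4, under a fifth escapes and recovery is slight.

Measure both factors by clamping these myocytes through the same drug sequence, since evidence across labs is mixed. Favor another target if spikes still stop after demonstrably near-complete block.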